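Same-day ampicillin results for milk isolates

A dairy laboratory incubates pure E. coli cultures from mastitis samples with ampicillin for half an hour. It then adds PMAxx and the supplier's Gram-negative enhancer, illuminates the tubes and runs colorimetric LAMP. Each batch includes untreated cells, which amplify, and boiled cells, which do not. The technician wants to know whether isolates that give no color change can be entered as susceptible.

Enter them as indeterminate, and repeat with known resistant and susceptible strains that have also been exposed to ampicillin. After this drug, PMAxx plus enhancer can push even resistant E. coli down to the signal of boiled cells. The dye detects permeability, and a permeable cell may still be alive. Your controls miss the problem because untreated cells tolerate the enhancer.

Incubate both strains at about 10^7 CFU/mL for 30 minutes at 37°C, with and without 16 µg/mL ampicillin. Divide each culture among no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. Allow 10 minutes in darkness and 10 under light on ice. Adopt the treatment that keeps the exposed resistant strain near its live signal and turns the susceptible strain negative. This will probably be dye alone. Require both exposed controls to pass in every batch.

Choose afresh for each antibiotic, since susceptible cells can look resistant to tetracycline unless enhancer is present. The evidence covers few strains, so confirm your milk isolates by broth microdilution.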